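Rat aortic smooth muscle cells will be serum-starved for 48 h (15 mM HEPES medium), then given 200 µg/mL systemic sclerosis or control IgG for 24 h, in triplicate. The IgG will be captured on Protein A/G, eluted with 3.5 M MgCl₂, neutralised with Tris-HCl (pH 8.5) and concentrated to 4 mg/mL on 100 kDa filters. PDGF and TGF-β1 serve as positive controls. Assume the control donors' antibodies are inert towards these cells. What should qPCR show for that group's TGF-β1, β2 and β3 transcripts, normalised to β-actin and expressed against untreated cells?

If the antibodies are inert, we would expect all three transcripts near onefold, provided nothing else active arrives with them. So let's follow the liquid. We elute in 3.5 M MgCl₂ and add Tris, which adjusts the pH but does not desalt. We then concentrate on a 100 kDa filter. Salt passes through with the water, so the retained IgG still sits in essentially the same salt concentration. No dialysis or buffer exchange is described.

Going from 4 mg/mL to 200 µg/mL is only a twentyfold dilution. That gives up to 175 mM MgCl₂ in the well, or roughly 160 mM if Tris added a tenth to the volume, against about 1 mM magnesium in normal medium. We would be adding roughly 400–500 mOsm/kg to a medium near 300. Even a one-to-one neutralisation would leave almost 90 mM, and HEPES does nothing to offset either the magnesium or the osmotic load.

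Our serum-starved cells would shrink within minutes, and over 24 hours we should expect severe stress, probably with substantial detachment and death. Normalising to β-actin cannot rescue this, because its transcript also responds to cytoskeletal disturbance and injury. Untreated cells and the growth factor controls escape the salt, so they could look perfectly healthy while both IgG groups are compromised.

As written, then, we should not expect the control IgG group to sit reliably at onefold. We would most likely get low RNA yields, late β-actin Ct values and distorted or unmeasurable TGF-β ratios, with no dependable direction for each isoform. We should dialyse or desalt both IgG preparations into PBS or medium, reducing the salt at least a thousandfold, and include an identically processed mock eluate. After that, inert control IgG should give about onefold for TGF-β1, β2 and β3.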